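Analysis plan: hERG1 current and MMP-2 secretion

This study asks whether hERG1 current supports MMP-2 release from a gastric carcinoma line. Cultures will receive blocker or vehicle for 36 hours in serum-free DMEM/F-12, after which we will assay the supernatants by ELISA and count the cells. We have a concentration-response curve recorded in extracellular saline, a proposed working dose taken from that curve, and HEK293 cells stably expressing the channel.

Reading unchanged MMP-2 at the proposed dose as independence from hERG1 could mistake underdosing for biology. Blockers can lose much of their activity within minutes in serum-free medium. How widely this occurs is poorly established, so we will measure it for our compound.

Calibration. We will prepare 1, 3, 10 and 40 times the proposed dose in fresh saline, in medium incubated for 15 minutes at 37°C, and in medium cultured with carcinoma cells for 36 hours. HEK293 tail currents will be recorded at −120 mV following 10 seconds at 0 mV. Percentage block will be 100 × (1 − drug tail / matched vehicle tail).

Dosing. The secretion series will reach a concentration that retains strong block at 36 hours. If the proposed dose qualifies, we will not raise it.

Interpretation. We will compare MMP-2 per cell with block measured in medium. A null without verified strong block will be reported as inconclusive. Any reduction must recur with a second blocker, spare another secreted product, and be absent at the top dose in a hERG1-negative line expressing related EAG channels.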